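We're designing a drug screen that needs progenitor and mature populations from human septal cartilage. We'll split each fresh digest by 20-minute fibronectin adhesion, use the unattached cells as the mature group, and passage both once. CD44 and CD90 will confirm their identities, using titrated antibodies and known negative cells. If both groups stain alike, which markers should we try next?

Nonspecific staining comes to mind first, but your negative cells would expose it. More important is that you assign two identities from one physical behaviour. When many kinds of cell share that behaviour, a split can give two similar mixtures.

With septal cells, about half can attach, far too many to match a progenitor frequency near 1%. Your screen could then suggest that progenitors and mature cells respond identically without ever having separated them.

Hold off on new antibodies. Attached, unattached and unsorted cells can all acquire standard stem cell markers in culture and grow similarly, and attachment has brought no demonstrated matrix benefit over unsorted cells. Other groups' findings are mixed, so count your attached fraction and compare all three populations across several donors. Stain before culture, then test matrix, collagens I and II, and three-lineage differentiation at matched passage. Collagen results conflict, and your "mature" cells may or may not be multipotent. For the progenitor arm, use low-density clones that show sustained proliferation.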